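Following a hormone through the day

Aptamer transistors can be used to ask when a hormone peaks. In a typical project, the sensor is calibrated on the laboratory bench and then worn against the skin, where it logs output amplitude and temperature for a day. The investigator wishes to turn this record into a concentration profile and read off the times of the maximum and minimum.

Such records arise because binding refolds the aptamer, apparently changing the gel's capacitance, even with a neutral hormone. Temperature can alter that refolding, so the signal may vanish or reverse while binding persists. A bench calibration could therefore turn a peak into a trough.

Before locating peaks, titrate the sensor at several controlled temperatures spanning the log. At each, subtract that temperature's blank amplitude and keep the sign. Convert every reading with the matching curve, and mark periods near a null as unmeasurable. Not every aptamer reverses, so establish this for yours.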